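A gene-silencing hairpin RNA, built into the genome of the marine microbe Schizochytrium, represses its target less on the fourth day of a culture than on the first. This happens even with a promoter chosen for steady activity, possibly because the microbe lacks an enzyme that amplifies silencing. A steady input need not sustain its early effect.

**Exercise**

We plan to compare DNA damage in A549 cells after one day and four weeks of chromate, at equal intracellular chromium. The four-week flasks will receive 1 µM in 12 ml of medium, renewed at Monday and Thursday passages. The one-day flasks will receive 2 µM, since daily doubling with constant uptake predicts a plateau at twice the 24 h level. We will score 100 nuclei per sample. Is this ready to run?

**Solution**

The dose calculation carries a first-day rate across a month. Living systems often respond less as treatment continues, so such projections tend to run high. Renewed chromate corresponds to the steady promoter, and cellular chromium to the silencing, though no shared mechanism is implied. The one-day cells could carry five to seven times as much metal, and we would blame any extra damage on timing.

In passaged A549 cells, chromium can settle at about a third of its 24 h value despite redosing. The reason is unknown, so there is no enzyme to try adding, as there is for the microbe. Instead, pilot the chronic arm for two weeks, measuring weekly to confirm a plateau. Then test 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 h at the same harvest density, and interpolate the dose that matches.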